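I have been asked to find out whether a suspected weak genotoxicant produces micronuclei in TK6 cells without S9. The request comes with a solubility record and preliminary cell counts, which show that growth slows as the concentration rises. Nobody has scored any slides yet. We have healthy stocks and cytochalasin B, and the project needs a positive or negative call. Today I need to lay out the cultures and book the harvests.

A micronucleus appears only after a cell divides. Slowed cells may not reach mitosis during a one-day treatment, and divisions after washout happen without the compound. That explanation is unproven, but the usual 24-hour exposure can miss oestradiol even with recovery and ample toxicity. My design therefore needs a 48-hour exposure.

1. I will seed at 100,000 cells/mL the day before dosing.
2. I will run exposures of 4, 23 and 48 hours together, each with time-matched controls. The shortest stays because some compounds respond best to brief, high concentrations.
3. After washout, each arm gets 23 hours in 4.5 µg/mL cytochalasin B, giving harvests at 27, 46 and 71 hours. I will keep cultures below one million cells/mL and record dilutions.
4. I will count parallel cultures without cytochalasin B. Doublings equal log2(final count/initial count), corrected for dilution, and relative population doubling equals 100 × treated doublings/control doublings. Each arm's top concentration should give about 50%, which can mean over tenfold less compound for longer exposures.
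5. I will score binucleated cells, ideally in three independent experiments, looking for a significant, concentration-related rise in micronuclei beyond historical control limits at acceptable toxicity. A response at 48 hours alone counts, reported with its exposure time.
6. I will write "negative without metabolic activation" only if all three arms are valid and negative. I will check that call against cell cycle distribution or p21 expression at the end of exposure. Marked arrest would make me question the schedule, though it would not prove genotoxicity.

The evidence for extending treatment is limited to oestradiol in lymphoblastoid cells, so here it is a precaution, and 48 hours may not be optimal. It exceeds the standard 1.5–2 cell cycles and needs justification in regulatory work. If a shorter exposure is clearly positive, I can drop it from the repeats.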